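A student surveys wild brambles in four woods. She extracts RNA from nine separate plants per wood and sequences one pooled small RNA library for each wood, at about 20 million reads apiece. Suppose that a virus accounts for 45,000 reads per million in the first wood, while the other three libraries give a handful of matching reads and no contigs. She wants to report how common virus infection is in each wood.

**1. She reasons that one infected plant contributes at least 45,000 ÷ 9 = 5,000 reads per million, so the other woods have none. Is she right?**

No. Yield depends on both virus abundance and host silencing, and can differ by orders of magnitude within a species. A deep library may look negative with all nine plants infected. Her strong library shows only that at least one of its plants is infected.

**2. What should she do to obtain counts?**

She should retain part of every extract, then list candidates from all contigs and earlier local surveys, searching a database that includes new regional viruses. She maps every library to every candidate and records contigs, coverage and reads per million (mapped ÷ total × 1,000,000). Any two of a contig, over 200 reads per million and over 60% coverage flag a virus, but falling short does not show absence.

Most importantly, she tests all four pools for every candidate by RT-PCR, including the three that looked negative. She checks primers against her assemblies, runs positive and negative controls, sequences products to exclude host bands, and re-extracts surprising positives. She then tests each plant in every pool that amplifies.

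If the methods disagree, she examines read lengths. Abundant 21–22 nucleotide reads along the genome support active silencing, while sparse reads of mixed length or peaking at 24 can still come from infected plants.

**3. What can she report?**

She reports positives divided by plants tested, with a binomial interval. Without RT-PCR, the three woods are "not detected by small RNA sequencing; number infected undetermined," with no zero and no interval. Evidence on miss rates is too thin to supply a correction for brambles, so she must compare the two assays herself. RT-PCR also shows that RNA is present without proving replication, especially for insect-associated viruses.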